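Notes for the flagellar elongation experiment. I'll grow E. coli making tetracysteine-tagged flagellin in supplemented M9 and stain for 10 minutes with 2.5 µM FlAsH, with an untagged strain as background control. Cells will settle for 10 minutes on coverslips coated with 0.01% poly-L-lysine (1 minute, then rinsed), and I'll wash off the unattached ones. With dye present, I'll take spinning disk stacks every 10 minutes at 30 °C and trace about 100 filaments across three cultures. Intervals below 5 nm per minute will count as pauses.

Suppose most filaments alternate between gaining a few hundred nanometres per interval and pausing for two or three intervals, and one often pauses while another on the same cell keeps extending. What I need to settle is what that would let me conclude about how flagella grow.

Your readout is the length of labelled filament, so consider whether steady growth could look like this. The pause threshold is only 50 nm per interval, comparable to or below likely tracing error, so single-interval calls will be shaky. However, two or three intervals of normal growth would add roughly 0.5 to 1 µm, which stacks should readily show. Tracing errors or delayed labelling would also give catch-up jumps, and with dye continuously present, a lag confined to one filament is unlikely.

Poly-L-lysine can lower the proton motive force that drives export, but your coating is brief and rinsed, and a de-energised or photodamaged cell should stall all its filaments together. The extending neighbour argues strongly against that. Surface contact could obstruct an individual tip, but it would have to do so repeatedly and reversibly for most filaments. That seems unlikely, and you can compare tips on and off the glass in your existing stacks.

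You could conclude that, under these conditions, flagella elongate intermittently, with pauses of about 20 to 30 minutes arising at individual flagella without a cell-wide shutdown. The data would not identify the cause, since competition for limited flagellin, export-gate switching and tip assembly stalls all remain possible, nor distinguish complete arrest from very slow growth.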